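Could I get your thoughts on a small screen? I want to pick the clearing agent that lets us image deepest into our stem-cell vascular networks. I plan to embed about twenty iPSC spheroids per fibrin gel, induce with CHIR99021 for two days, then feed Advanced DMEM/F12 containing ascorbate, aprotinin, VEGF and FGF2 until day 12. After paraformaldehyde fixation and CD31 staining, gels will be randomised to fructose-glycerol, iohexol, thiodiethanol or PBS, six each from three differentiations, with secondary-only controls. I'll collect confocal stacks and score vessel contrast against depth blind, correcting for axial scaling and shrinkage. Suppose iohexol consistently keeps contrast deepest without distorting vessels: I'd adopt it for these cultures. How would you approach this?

The networks first have to survive twelve days in a matrix that their own cells can digest. Sprouting endothelium activates plasmin, which could dissolve the fibrin and leave collapsed samples with little depth to image. Aprotinin in the feed addresses this, while VEGF, FGF2 and ascorbate support vessel growth and matrix deposition after mesoderm induction. Spheroid cores may become short of oxygen, but that happens before randomisation and should not favour any clearing agent.

After fixation, the CD31 antibody must diffuse inward. Poor penetration would make deep vessels dim, which could resemble poor clearing. However, fibrin is fairly porous, and all gels are stained before assignment. Uneven labelling would therefore be more likely to conceal differences than to create a consistent winner. Secondary-only controls will show whether apparent vessel signal is nonspecific binding or autofluorescence.

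The stained gel then meets a concentrated clearing solution. Water can leave faster than solute enters, shrinking the gel and bringing deep vessels closer to the objective. Differences in refractive index also alter apparent depth. Either could produce a false ranking, but the plan corrects for both and requires undistorted vessels. The cells are already fixed, so they cannot actively retract in response.

During soaking and imaging, thiodiethanol may dim some fluorophores, and viscous fructose-glycerol may equilibrate slowly. These effects would complicate a claim about which agent makes tissue most transparent. Your question, though, is which gives usable contrast deepest with this stain and microscope, so they are legitimate parts of its performance. PBS supplies the uncleared baseline.

I would go ahead as planned. If iohexol consistently preserves contrast deepest without distortion across the three differentiations, I am fairly confident that adopting it for these cultures carries little risk of being the wrong choice.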